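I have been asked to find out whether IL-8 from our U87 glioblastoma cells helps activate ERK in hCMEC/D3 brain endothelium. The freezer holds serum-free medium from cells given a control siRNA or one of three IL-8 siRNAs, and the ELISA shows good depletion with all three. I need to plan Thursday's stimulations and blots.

Tumour medium can be so potent that leftover IL-8 and other factors probably still saturate ERK after a good knockdown. Neat media could therefore give me identical bands. I'll first try control medium neat and at 1:5, 1:20, 1:50 and 1:100, lysing at five minutes and diluting further if nothing falls. My starting guess is 1:20, but I want whichever dilution sits just below the plateau and well above baseline. I'll fix that for all four media before replicating, and claim a contribution only at that dose.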